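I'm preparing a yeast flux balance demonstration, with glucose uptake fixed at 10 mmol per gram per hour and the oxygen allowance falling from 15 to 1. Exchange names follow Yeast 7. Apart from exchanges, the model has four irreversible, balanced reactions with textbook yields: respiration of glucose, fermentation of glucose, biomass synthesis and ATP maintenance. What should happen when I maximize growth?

Best answer: Throttling one input to an optimized network is a classic way to expose bogus cycles, since the solver will exploit anything that replaces the lost supply. Full Yeast 7 does so at high glucose-to-oxygen ratios, inflating growth through mitochondrial aspartate transport, which is why people set r_1117 to (0, 0).

That requires internal reactions that can be assembled into a profitable loop. Yours has only borrowed the exchange names. There is no mitochondrial transporter, and both ATP-producing reactions irreversibly consume glucose at a fixed yield, so no hidden source is available.

Expect growth to decline and ethanol output to rise as oxygen falls, because more glucose must go through the lower-yielding route. Set your two uptake constraints, maximize growth at each step, and plot the results as they come.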